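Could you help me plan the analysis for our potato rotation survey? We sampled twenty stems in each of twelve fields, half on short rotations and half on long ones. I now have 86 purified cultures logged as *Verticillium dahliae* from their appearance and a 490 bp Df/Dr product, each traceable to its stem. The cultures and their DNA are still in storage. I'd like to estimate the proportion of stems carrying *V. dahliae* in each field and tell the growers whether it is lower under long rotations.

Settle the names before comparing rotations, because your counts may include other fungi. *Gibellulopsis nigrescens* occurs on potato, passes for *V. dahliae* by eye and can give the same Df/Dr product. The primers can also amplify *V. isaacii* and *V. longisporum* A1/D1. If these are unevenly spread across fields, they could create or conceal a rotation difference.

1. Mark all 86 entries as presumptive. If you can obtain known *G. nigrescens* DNA, try it in your PCR. Cross-reaction rates rest on little evidence and may vary with conditions, so you cannot apply a standard correction.

2. Amplify and sequence ITS from every culture with ITS1/ITS4, including those with perfect bands. This step matters most. Redo weak reads and repurify anything mixed.

3. Align the reads with authenticated sequences of all ten *Verticillium* species plus *G. nigrescens*. Cut them to a common length and make a bootstrapped tree with *Gibellulopsis* as the root. Expect slight variation within *V. dahliae*. Avoid naming by best database hit, since true *V. dahliae* often matches entries labelled *V. longisporum*.

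4. Test with A1f/A1r, because *V. longisporum* A1/D3 has *V. dahliae*-type ITS. The hybrid gives 310 bp and *V. dahliae* gives nothing. Include a positive control so that an empty lane is interpretable.

5. Count a culture only when it falls among the *V. dahliae* references and is A1-negative. Sequence actin or elongation factor 1-alpha for unclear placements.

6. Look at the plates again. *V. dahliae* makes microsclerotia, whereas *G. nigrescens* makes only chlamydospores. Finding neither tells you nothing, as cultures can stop forming them.

7. For each field, divide the number of stems yielding confirmed *V. dahliae* by twenty. Compare the rotations with fields as your replicates, six per group, and give the difference with a confidence interval. Repeat the calculation with unresolved cultures included to see whether your advice would change.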